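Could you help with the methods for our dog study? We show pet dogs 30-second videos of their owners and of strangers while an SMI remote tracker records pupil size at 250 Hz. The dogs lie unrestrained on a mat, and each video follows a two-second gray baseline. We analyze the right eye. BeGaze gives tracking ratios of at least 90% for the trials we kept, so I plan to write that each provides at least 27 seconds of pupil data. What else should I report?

Your 27 seconds comes from SMI's tracking ratio, which takes nothing off for time labeled as blinking. The software apparently puts no upper limit on a blink's length, so when a dog turns away and the pupil disappears for ten seconds, the whole gap may be called a blink. That trial could score in the high nineties with a third of its signal missing. Your cutoff is a first screen and guarantees no minimum.

Replace the claim with a direct count. Export each eye's raw timestamps, diameters and event labels. Before any smoothing or interpolation, count right-eye samples that have a diameter above zero and are not labeled as blinks. That count divided by 250 gives measured seconds, and measured seconds divided by 30 gives coverage. The left eye cannot stand in, since a head turn may hide just one pupil.

Next, find the longest right-eye blink in each video and provisionally reject the trial if it exceeds 5,000 ms. Watch for low coverage from repeated shorter gaps too. Treat the gray screen separately, requiring at least 200 valid samples and no blink above 500 ms, because errors there carry through the corrected response. Then trim 100 ms from both sides of blinks, complete your cleaning and count again for usable seconds.

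The evidence for this problem is limited and comes from people, so its size in dogs is uncertain. Tune the limits to your own blink durations and coverage. Graph coverage against the ratio, and inspect mismatches by drawing both pupil traces with their blink labels. Long or one-eyed gaps point toward lost tracking, whereas short shared gaps look like true blinks.

Be prepared to lose a substantial share of trials. Report how many each rule removed, and give the median and minimum of both measured and usable seconds for the remainder.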